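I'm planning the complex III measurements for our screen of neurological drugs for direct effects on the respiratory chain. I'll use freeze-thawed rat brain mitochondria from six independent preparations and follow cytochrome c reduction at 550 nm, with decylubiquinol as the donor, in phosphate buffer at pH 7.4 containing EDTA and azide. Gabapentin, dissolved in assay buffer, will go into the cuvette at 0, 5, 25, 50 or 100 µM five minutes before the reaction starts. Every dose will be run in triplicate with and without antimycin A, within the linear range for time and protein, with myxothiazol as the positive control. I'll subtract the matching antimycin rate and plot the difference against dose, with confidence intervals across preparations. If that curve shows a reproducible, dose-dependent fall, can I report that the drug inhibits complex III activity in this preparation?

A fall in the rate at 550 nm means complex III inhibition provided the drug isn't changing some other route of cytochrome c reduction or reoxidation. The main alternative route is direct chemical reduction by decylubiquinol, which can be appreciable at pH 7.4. Subtracting the antimycin rate removes that route as long as it runs equally fast in both cuvettes. When might it not? A redox-active drug could open a bypass that competes with complex III for donor and acceptor, raising the blank more than the total. The calculated activity would drop even with blanks matched for dose, and you would need to see which rate had moved.

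Here the identity of the drug settles it. Gabapentin is a small aliphatic zwitterion that is neither a reductant nor an electron carrier in this buffer, so it offers no plausible bypass. Nor should it reoxidize cytochrome c, and azide blocks the enzymatic route for that. With no absorbance at 550 nm and no organic vehicle, it has little other scope for interference.

Your linear rates, myxothiazol control and six independent preparations are sufficient for the claim you propose. Run the assay as written, and if the curve falls reproducibly with dose, report that gabapentin inhibits complex III activity in this preparation.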